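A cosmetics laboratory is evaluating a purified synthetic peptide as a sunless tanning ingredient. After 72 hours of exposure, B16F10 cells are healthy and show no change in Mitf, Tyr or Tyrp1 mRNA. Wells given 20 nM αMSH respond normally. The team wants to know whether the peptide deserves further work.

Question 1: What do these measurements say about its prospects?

Monocultures lack keratinocyte signals, so a peptide that amplifies them remains possible. The control supplies its own stimulus and cannot settle this.

Question 2: What should be run next?

Combine the peptide with the highest αMSH dose that is inactive alone, found by titrating around 0.2 nM. Keratinocyte co-culture is an alternative, though possibly less sensitive.

Question 3: Which outcome would justify continuing?

A dose-dependent rise above low αMSH alone would indicate potentiation. Evidence for such rescues is sparse, so confirm it by measuring tyrosinase activity and melanin.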